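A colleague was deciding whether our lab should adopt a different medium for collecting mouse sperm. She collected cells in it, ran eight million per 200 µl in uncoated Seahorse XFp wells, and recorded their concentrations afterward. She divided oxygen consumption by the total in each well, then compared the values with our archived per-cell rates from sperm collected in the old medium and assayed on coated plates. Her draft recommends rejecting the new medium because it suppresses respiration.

The recommendation does not follow, because her calculation understates respiration about 100-fold. Attached sperm sit within the 2 µl measuring chamber, whereas only 1% of evenly suspended sperm do. She should recalculate each well as rate / (post-run sperm per µl × 2 µl). Her loading was appropriate: eight million unattached sperm give steady rates because mixing restores oxygen between readings, which she can verify in her raw traces. Since attachment also differed between the datasets, she should assay sperm from both media in suspension before choosing one.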